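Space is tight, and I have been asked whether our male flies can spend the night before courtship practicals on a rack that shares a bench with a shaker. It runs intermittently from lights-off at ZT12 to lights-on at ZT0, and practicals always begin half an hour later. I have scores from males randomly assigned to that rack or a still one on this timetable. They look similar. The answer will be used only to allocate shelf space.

Similar scores after one night would mislead me if I were claiming that sleep loss never affects courtship, since later or longer shaking can reduce it. Blaming a deficit on sleep would also require a control for mechanical stress.

Here, though, the decision concerns this rack on this timetable, and that is exactly what was tested. I will compare the two groups as usual and report the difference with its confidence interval. If the interval excludes a drop large enough to spoil the practical, we can use the rack.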